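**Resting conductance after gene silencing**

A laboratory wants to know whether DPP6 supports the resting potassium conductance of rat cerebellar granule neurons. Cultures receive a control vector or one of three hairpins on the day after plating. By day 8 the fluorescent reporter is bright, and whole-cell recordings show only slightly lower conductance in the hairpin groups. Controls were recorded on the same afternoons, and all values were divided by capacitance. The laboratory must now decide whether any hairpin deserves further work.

A hasty reading would discard hairpins that may work well. Mouse granule neurons are still changing electrically at 8–10 days in vitro. They stabilise at about two weeks, when DPP6 knockdown changes conductance much more. Same-day controls correct for drift and capacitance corrects for size, but neither recovers an effect that has yet to develop.

The recording age therefore matters most. The mouse timing rests on limited qualitative evidence, which does not separate maturation from longer hairpin exposure, so establish the window for rat cells directly.

1. Pilot control and knockdown cells at about days 10, 14 and 18, counted from plating. Extend the series if they are still changing.
2. Confirm maturity in controls. They should fire strongly and repetitively without sodium channel blockers, and resting potential and input resistance should no longer trend across days.
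3. Fix the window before the main comparison. Days 14–18 suit mouse cultures. Plan feeding and spare coverslips accordingly, and obtain extra cells from extra preparations instead of starting sooner.
4. Interleave all conditions. Apply small steps near rest and calculate G = ΔI/ΔV. Record capacitance, resting potential and threshold current too.
5. Check the phenotype. If rat cells behave like mouse cells, knockdown will depolarise them, raise input resistance and lower threshold current without altering capacitance. Good hairpins may tie near a conductance floor, which you should estimate from your own cells.
6. Check specificity. For a TASK-3-like current, the control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Sensitivity to pH 6.0, zinc or muscarine should disappear. Judge acid block by conductance, since low pH also blocks sodium channels and confounds firing threshold. Finally, test whether hairpin-resistant DPP6 restores the resting properties.

Call a hairpin inactive only after testing it in the stable window.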